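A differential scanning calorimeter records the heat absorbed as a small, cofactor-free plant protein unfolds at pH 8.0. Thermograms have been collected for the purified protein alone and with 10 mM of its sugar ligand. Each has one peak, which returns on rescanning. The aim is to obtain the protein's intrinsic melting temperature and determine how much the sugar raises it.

At Tm, folded and unfolded populations are equal. Any species M that binds only the folded state multiplies its statistical weight by 1 + [M]/Kd, where [M] is the free concentration. For two-state unfolding with enthalpy ΔH and Tm in kelvin, this gives:

ΔTm ≈ (R × Tm²/ΔH) × ln(1 + [M]/Kd).

Stray zinc bound to surface histidines obeys this relation too, so a clean peak can sit above the intrinsic Tm. The sugar may contribute more, since a 0.1 mol% impurity supplies 10 µM metal.

Because [M] and Kd are unknown, remove the term experimentally. Reserve untreated aliquots, and mix protein, buffer and sugar separately with buffer-equilibrated Chelex at about 50 mg/mL for an hour. Remove the resin, recheck pH and concentration, and scan both sets identically in triplicate, with and without sugar.

Tm(untreated) − Tm(treated) then estimates the metal term. Damage could also lower Tm, so confirm that 1 mM EDTA agrees, retreatment changes nothing, and one equivalent of the suspected metal raises Tm again. Report Tm(treated) as the baseline and Tm(treated, with sugar) − Tm(treated, alone) as the shift.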